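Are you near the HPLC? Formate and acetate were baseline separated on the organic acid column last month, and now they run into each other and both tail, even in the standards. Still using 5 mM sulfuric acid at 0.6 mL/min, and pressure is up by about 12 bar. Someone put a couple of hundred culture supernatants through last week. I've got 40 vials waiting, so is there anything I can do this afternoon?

I can't look at it myself, but try replacing the guard cartridge first. Higher pressure and tailing standards after that many supernatants suggest fouling at the inlet. Stop the flow, remove the guard and run one clean standard. If the peaks sharpen, fit a new guard and carry on, but don't run supernatants without one.

If they still tail, remake the inlet connection, prepare fresh 5 mM acid and check that the oven is at its usual temperature, since a cooler column also raises pressure and broadens peaks.

Failing that, the column itself is probably fouled. If it is an Aminex HPX-87H or similar and the manual allows, reverse it, disconnect the detector and flush at 0.2 mL/min and 65 °C. Use mobile phase first, then the maker's cleaning procedure, typically starting with 5% acetonitrile in dilute acid. Avoid methanol, which can damage the bed. Allow overnight for cleaning and re-equilibration. Tailing that survives this suggests bound metals, needing regeneration with about 25 mM sulfuric acid, or a void, which usually means a new column.

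Run the 40 vials only once a mixed standard gives resolution of about 1.5, and repeat it every ten injections. If you're just short, try 0.4 mL/min with fresh calibration. Meanwhile, keep them tightly capped in the fridge, or frozen beyond tomorrow. Filter them at 0.2 µm, ideally after acidifying and spinning out protein.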